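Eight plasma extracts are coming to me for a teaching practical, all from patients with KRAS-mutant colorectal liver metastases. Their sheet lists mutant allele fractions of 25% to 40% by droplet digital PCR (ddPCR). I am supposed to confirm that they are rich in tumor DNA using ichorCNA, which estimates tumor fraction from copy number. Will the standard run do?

When would I distrust these readings? In this disease, some ddPCR-negative plasma scores above 5% by ichorCNA, and in some datasets low-burden scores bottom out near 5%. Both difficulties concern samples with little or no detectable mutation.

My lowest allele fraction is 25%, far above that range. Up there, ichorCNA tracks ddPCR moderately, which is enough to confirm high burden. I don't need identical numbers, since a diploid heterozygous mutation's allele fraction is about half the tumor fraction. I'll run the standard pipeline and report the estimates as usual.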